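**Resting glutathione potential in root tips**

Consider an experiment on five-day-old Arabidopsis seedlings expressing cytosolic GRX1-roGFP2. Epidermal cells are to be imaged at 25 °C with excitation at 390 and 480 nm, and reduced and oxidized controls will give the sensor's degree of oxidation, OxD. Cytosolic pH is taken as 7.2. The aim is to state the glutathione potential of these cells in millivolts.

Purified GRX1-roGFP2 titrates to a midpoint roughly 10 mV more negative than free roGFP2. The customary −280 mV may therefore yield potentials about 10 mV too oxidizing, although the shift could be a titration bias and is unproven in cells.

Equilibrate the exact fusion alongside free roGFP2 for 2–3 hours in degassed DTT redox buffers at pH 7.0. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)], then apply the fitted midpoint to the roots, subtracting 11.8 mV for pH 7.2. Report both midpoint and pH. Without a titration, use −290 mV and allow about 10 mV of extra uncertainty.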